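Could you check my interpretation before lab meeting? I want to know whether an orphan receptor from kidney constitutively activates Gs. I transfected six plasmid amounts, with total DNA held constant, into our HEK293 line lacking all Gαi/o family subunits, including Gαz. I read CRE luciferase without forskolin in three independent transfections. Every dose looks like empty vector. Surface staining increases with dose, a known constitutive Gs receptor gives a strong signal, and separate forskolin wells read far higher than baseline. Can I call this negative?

Yes, you can call it negative for detectable constitutive Gs activity. A flat CRE response is ambiguous when a receptor can engage Gs and Gi together, because inhibition of cyclase may offset stimulation at every receptor dose. Your cells lack the whole Gi/o family, including Gz, so that opposing arm is absent. Pertussis toxin would have nothing to uncouple, and you do not need extra forskolin conditions to answer this question. Your unstimulated background already favors seeing Gs, so finish with the ordinary analysis.

1. Within each transfection, average the replicate wells. Calculate fold response as receptor luminescence divided by empty-vector luminescence, using untreated wells of the same line with the same total DNA.

2. Plot fold response against plasmid amount, showing all three transfections. Treat the transfection as the unit of replication, and give confidence intervals so that your audience can see how small an increase you might have missed.

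3. Look for an upward trend with dose. If the values remain near one and the intervals are narrow, take the result at face value.

4. Put the positive controls beside that plot. The known Gs receptor shows that these cells can carry a signal from a receptor through to luciferase, and the forskolin wells show that the reporter had room to rise.

5. Include the surface staining, which makes failed expression or trafficking an unlikely explanation.

6. State the conclusion as "no detectable constitutive Gs activity in Gi/o/z-deficient HEK293 cells over the expression range tested."

Keep the claim to that scope. These cells cannot tell you whether the receptor couples to Gi, and the experiment does not address Gq, G12/13, responses to a ligand or behavior in kidney tissue. None of those questions has to be settled before you present this result.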